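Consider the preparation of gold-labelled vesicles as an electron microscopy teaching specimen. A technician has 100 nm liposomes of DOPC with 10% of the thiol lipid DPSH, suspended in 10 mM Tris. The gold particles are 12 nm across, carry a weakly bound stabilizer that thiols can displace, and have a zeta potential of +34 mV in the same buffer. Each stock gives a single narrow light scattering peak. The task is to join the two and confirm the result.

A thiol can bond to gold only on contact, so begin by comparing the surface charges. DPSH's phosphate makes a DOPC membrane negative. When the gold is also negative, as citrate gold is, repulsion in dilute buffer keeps the two apart, and the vesicles must first be made positive with a cationic lipid or temporary acidification.

This colloid, however, reads +34 mV. It is attracted to the membrane as supplied, and ordinary mixing is the right procedure.

1. Record the Z-average, polydispersity and absorption spectrum of each stock in the working buffer. These are the references for every later measurement.
2. Add the liposomes to the stirring colloid. A reasonable first attempt uses 100 µL of lipid at 3 mg/mL and 220 µL of colloid at about 1 mM gold atoms.
3. Continue stirring at room temperature for two hours.
4. Repeat at several ratios. Oppositely charged particles can bridge vesicles into clumps, so reject mixtures that sediment or turn blue, and choose the highest loading that remains dispersed.
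5. Measure the size distribution again. Attachment should raise the Z-average by something on the order of two particle diameters, with polydispersity near 0.2 or below and no separate peak from gold or aggregates. Require these signs together, because a fitted vesicle peak can move without binding.
6. Prepare grids from the chosen mixture and inspect where the particles lie. Frozen specimens are preferable, since drying can deposit free gold on vesicles.

The amounts are borrowed from citrate gold preparations and may need adjusting for this coating. A size increase does not establish complete coverage, and it does not identify the bond, because attraction alone can retain the particles. If covalent attachment is to be claimed, compare retention after washing with that on similarly charged vesicles lacking thiols. For a teaching specimen, stable labelling is sufficient.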